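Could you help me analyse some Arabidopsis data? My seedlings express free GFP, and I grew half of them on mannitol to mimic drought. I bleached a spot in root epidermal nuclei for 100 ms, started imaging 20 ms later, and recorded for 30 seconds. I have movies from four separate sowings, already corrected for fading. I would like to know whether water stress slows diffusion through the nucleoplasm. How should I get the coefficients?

I would fit a simulation, because the standard formula could mislead you twice. It ignores diffusion during your bleach, and it assumes one population. A few percent of slow GFP would bleach disproportionately and could make unchanged nucleoplasm look more viscous. Reports of such a pool conflict, so test for it in your roots.

Within each nuclear outline, with no flux across the edge, solve ∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ. Start the fast and slow concentrations uniformly at 1 − f and f. Apply the bleaching rate k for 100 ms, wait 20 ms, and tune k to match your first image. Sum the pools over your spot and normalise like the data, without adding fading.

Fit both groups with f = 0 first, tails included, and examine the early residuals averaged over nuclei. Then free f and both coefficients, trying several starts around 0.05, 50 µm²/s and 1 µm²/s. Retain the extra pool only where it cures a misfit that recurs across sowings.

Finally, resample sowings to get separate confidence intervals for fast D and f. A rise in f alone would not show general slowing.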